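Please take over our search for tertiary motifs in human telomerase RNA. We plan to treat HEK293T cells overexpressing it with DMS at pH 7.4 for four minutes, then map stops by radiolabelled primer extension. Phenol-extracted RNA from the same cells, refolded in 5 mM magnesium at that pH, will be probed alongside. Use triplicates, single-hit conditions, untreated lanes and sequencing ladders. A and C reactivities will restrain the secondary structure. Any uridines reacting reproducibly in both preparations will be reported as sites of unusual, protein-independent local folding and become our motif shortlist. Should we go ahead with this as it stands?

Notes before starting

The A and C mapping looks conventional, so my attention goes to what would earn a uridine its place on the shortlist. DMS methylates uridine at N3 mainly when that nitrogen is deprotonated. With a pKa a little above nine, only a percent or two is available at pH 7.4. A strong band is therefore interesting, and a fold that shifts the pKa could explain it, provided nothing else does.

Reverse transcriptase pauses in this GC-rich RNA could imitate reactivity, but the untreated lanes will expose those. The ladders should prevent me from assigning a neighbouring A or C stop to a U. Overexpression may leave much of the RNA without TERT, which would blur a protein footprint, although it hardly undermines a search for folding that needs no protein.

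What I cannot dismiss is that both preparations contain the same cellular molecules. Phenol removes proteins but leaves covalent modifications, and human telomerase RNA carries pseudouridines, including in the P6.1 hairpin. Pseudouridine reads as U in a ladder, need not stop extension in untreated RNA, and has an extra ring NH and different ionisation behaviour. Results from different labs are mixed, so I do not know that it would give a DMS-dependent stop under these conditions, but if it did, the band could repeat in every replicate of both samples without any special fold. Even an ordinary exposed uridine may give a faint, reproducible band. Agreement between the preparations argues against a need for bound protein during probing, but cannot establish that folding is responsible.

I will go ahead with the mapping, but add two comparisons before naming motifs. One is an unmodified in vitro transcript, refolded and probed identically. The other is the extracted RNA probed under denaturing conditions at matched pH and overall modification. A uridine qualifies if its unusual reactivity appears in the transcript and falls on denaturation, while sites confined to cellular RNA stay unresolved as possibly modification-dependent. I am confident the original rule is insufficient, though unsure how many candidates will drop out.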